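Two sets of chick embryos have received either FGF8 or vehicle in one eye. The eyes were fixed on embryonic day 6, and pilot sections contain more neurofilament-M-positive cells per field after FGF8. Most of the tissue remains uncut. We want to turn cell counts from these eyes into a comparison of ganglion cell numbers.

Begin with what generates a labeled cell. Each neuronal class passes through a period of neurofilament-M expression, so a field yields

N = gG + aA + hH + bB + pP.

The capitals on the right count ganglion, amacrine, horizontal, bipolar and photoreceptor cells, including precursors, and the lowercase letters are the fractions currently labeled. N can therefore rise while G stays constant. The unwanted terms are unmeasured but probably substantial. RA4 has the same terms, and selecting vitreally migrating cells retains A and H.

We need a marker with fewer contributors. Through day 6, the Islet1 count is approximately

I = G + H′ + C,

where H′ is a small set of horizontal cells and C represents the first cholinergic amacrine cells. Prox1 identifies H′. C lacks Prox1 but can be identified by choline acetyltransferase (ChAT). Hence

G ≈ I − (Islet1 cells with Prox1) − (Islet1 cells with ChAT).

The procedure follows from this.

1. Match Hamburger–Hamilton stages, since the terms change markedly within day 6.
2. Take 10 µm sections at one fixed distance, 50–600 µm from the optic nerve head, since maturation spreads outward.
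3. Apply mouse anti-Islet1 (initially 1:50), rabbit anti-Prox1 (1:5,000), a separately detectable ChAT antibody and DAPI.
4. Score thin confocal planes across the entire retinal depth, and make both subtractions.
5. Test for missing terms in both groups. Islet1 should avoid AP2α and largely coincide with Hu C/D. Neither check replaces ChAT, and cholinergic cells lack AP2α.
6. When pairing mouse antibodies, first develop Islet1 at about 1:5,000 with tyramide, then stain conventionally for the other. Confirm that the ordinary secondary cannot detect the diluted Islet1 antibody.

G remains an estimate, because these assignments come from colocalization without lineage tracing. From day 7, Islet1 gains further contributors, and a marker such as Brn3a must be validated instead.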